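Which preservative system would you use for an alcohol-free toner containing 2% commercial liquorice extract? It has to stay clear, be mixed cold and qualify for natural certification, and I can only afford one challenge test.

I'd use 0.4% sodium benzoate and 0.2% potassium sorbate with 3% plant-derived pentylene glycol, at pH 4.8 to 5.0. All dissolve cold and are accepted under COSMOS, though you should confirm the grades with your certifier.

1. Dissolve the salts and 0.1% sodium phytate, a helpful chelator, in the water.
2. Premix the extract with the glycol and stir it in. Choose a water-soluble, ethanol-free grade, as glabridin-rich ones dissolve poorly.
3. Lower the pH slowly with dilute lactic or citric acid, and recheck next day. Overshooting can make liquorice haze or gel, while above about 5.5 the preservatives lose most of their effect.

Before spending your challenge test, hold samples for four weeks at 4 °C, room temperature and 40 °C, watching clarity, colour and pH. Get an inexpensive plate count too, then submit only the final formula for ISO 11930 testing. A spray or pump bottle will limit contamination in use.

If the sorbate yellows, replace it with a sodium levulinate and sodium anisate blend at the supplier's dose, around pH 5 to 5.3. If the liquorice only stays clear at higher pH, try 1% benzyl alcohol and dehydroacetic acid blend at about 5.5, provided its slight odour and name suit your alcohol-free claim.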